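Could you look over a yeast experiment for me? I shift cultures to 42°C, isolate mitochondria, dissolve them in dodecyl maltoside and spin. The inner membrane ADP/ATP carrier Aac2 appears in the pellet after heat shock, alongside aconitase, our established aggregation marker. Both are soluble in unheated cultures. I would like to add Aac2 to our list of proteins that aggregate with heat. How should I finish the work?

Listing Aac2 now could mistake poorly extracted membrane for resistant aggregate. A carrier and a matrix enzyme can reach the same pellet for different reasons, and solubility in unheated yeast cannot tell you which applies.

Prepare heated and unheated extracts at 1 mg/mL mitochondrial protein, set aside input, and divide each in two. Sonicate one portion while it is still in detergent, beginning with eight pulses of 5 seconds on ice. Only then spin both portions at 20,000 × g for 15 minutes at 4°C. After two PBS washes, dissolve each pellet in its starting volume of buffered 8 M urea with 1% SDS. Blot equal volumes and divide pellet signal by pellet plus supernatant.

Choose a power that leaves heated aconitase insoluble while extracting porin and a matrix protein unaffected by your heat shock. Add Aac2 to the list if its heat-induced excess withstands this treatment. If it moves into the supernatant, record it separately as detergent-insoluble but sonication-sensitive. That could mean either loose aggregates or incomplete extraction, so show both measurements.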